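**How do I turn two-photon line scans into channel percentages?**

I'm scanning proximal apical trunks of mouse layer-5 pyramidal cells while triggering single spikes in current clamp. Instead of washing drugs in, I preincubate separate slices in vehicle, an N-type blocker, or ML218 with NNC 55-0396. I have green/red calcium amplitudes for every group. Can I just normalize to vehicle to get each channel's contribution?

**Best answer:** You could end up crediting T-type channels with other channels' calcium and giving N-type channels a negative contribution. In these dendrites, your T-type cocktail makes the spike smaller, which should recruit fewer channels of other types. Blocking N-type entry deprives BK potassium channels of their trigger, so the spike lasts longer and total calcium climbs. Neither two-photon optics nor separate groups avoids this.

Add voltage imaging at the same distance from the soma, with identical incubations. JPW1114 recorded at 20 kHz is suitable. Compare height and width for every treatment, remembering that uncalibrated heights are best compared within a cell, so you will also need wash-ins. Normal somatic spikes won't settle the matter.

If calcium is higher or the spike broadens just after its peak, add two groups pretreated with 1 μM iberiotoxin, one also receiving the calcium blocker. Then 1 − combined/iberiotoxin estimates the contribution during a broadened spike. If the spike shrinks, leave that share unresolved and try a chemically unrelated blocker.

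Not every lab sees the same effects, so test their size and direction in your slices.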